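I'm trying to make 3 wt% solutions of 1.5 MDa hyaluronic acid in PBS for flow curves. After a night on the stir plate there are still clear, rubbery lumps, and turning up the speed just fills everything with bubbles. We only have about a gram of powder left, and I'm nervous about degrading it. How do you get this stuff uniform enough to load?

Your batch probably just needs more time. The lumps are powder trapped inside a hydrated skin, and at 3% the solution is too viscous for a stir bar to help. Save your remaining powder and rescue this first:

1. Scrape everything into a tightly capped tube, including the lumps, since removing them lowers the concentration.
2. Squash them against the wall with a clean spatula.
3. Rotate slowly at 4 °C for two or three days, or refrigerate and fold gently twice daily.
4. If lumps persist, pass it slowly between two Luer lock syringes through a wide connector 20 to 30 times, then rest it overnight.
5. Centrifuge at about 2,000 g for 10 minutes to remove bubbles, repeating if needed.

Gentle handling like this should cause little degradation. Avoid sonication, homogenizers and high heat, and use it within about a week.

For a fresh batch, sprinkle 90 mg gradually over 2.91 g of cold PBS in a wide vial and let it swell overnight before mixing. That gives several loadings on a 40 mm, 1° cone.

It's ready when you see no ripples or glassy specks against a light. Load with a spatula, cover with a solvent trap and rest for 10 minutes. If portions from the top and bottom agree within about 5% in viscosity, it's uniform enough.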